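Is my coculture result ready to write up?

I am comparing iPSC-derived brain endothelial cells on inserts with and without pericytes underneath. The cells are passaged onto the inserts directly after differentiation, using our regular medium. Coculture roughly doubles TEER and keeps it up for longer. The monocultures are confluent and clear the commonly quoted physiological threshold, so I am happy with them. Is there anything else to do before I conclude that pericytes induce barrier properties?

That conclusion could credit pericytes with building a barrier when they only undid damage from passaging. People often save ROCK inhibitor for thawing, but skipping it with fresh cells can cut monoculture TEER roughly in two and make it fade early. Pericytes bring it back, producing just the pattern you describe. An impaired monolayer can still be confluent and pass 1,500 Ω·cm².

Rerun the experiment with 10 µM Y-27632 present from seeding until 24 hours, alongside your current procedure, using a single batch of suspended cells. Exchange the upper and lower medium before introducing pericytes, so they never encounter the drug. Give both plating conditions a monoculture and a coculture, all in endothelial medium. Collect a week of daily readings on paired inserts from at least three separate differentiations.

Should the inhibitor alone reproduce the doubling, with pericytes adding nothing, write it up as rescue of plating stress. Claim enhancement only for an increase beyond that stronger, stable control. This behavior hasn't been established across many lines, and modest real benefits remain possible, so let your own comparison decide.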